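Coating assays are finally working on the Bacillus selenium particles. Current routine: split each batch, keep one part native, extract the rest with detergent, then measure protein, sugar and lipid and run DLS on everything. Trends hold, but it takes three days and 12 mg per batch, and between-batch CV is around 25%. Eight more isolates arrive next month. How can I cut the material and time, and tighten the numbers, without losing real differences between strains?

I would screen all the isolates as native particles using microplate assays, and reserve detergent extraction for your reference strain and the two or three most distinctive newcomers. Keep three independent cultures per strain, since that replication is what establishes real differences.

Start with about 2 mg per batch in 1 mL, and take everything from that well-mixed stock. Triplicates need roughly 75 µL for BCA protein, 150 µL for phenol-sulfuric sugar and 300 µL, solvent extracted, for vanillin lipid, plus 50 µL diluted for DLS. Red selenium interferes at these wavelengths, so include particle blanks and spin out particles before reading the BCA. Run DLS fresh and freeze the other aliquots, allowing the chemistry to be done together in about a day.

For the CV, my first suspects are the mass estimate and variable carryover of cell debris. Normalize to selenium measured in a digested aliquot, ideally by ICP, because weighing small pellets is imprecise. Then fix the inoculum density, medium lot, selenite dose, harvest stage and washing routine. Check each preparation by phase contrast too, since Bacillus spores pellet with the particles and can masquerade as a strain difference in coating.

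Before the isolates arrive, split one culture into three, purify each separately and assay in triplicate. Scatter among wells points to the assay, and scatter among splits points to purification. If both are tight, the variation comes from the cultures. Also confirm that the small format preserves the ranking of two batches you already know to differ.

Spread each strain's replicates across different days, and put a pooled control on every plate. At 25% CV, three cultures will only reliably resolve differences of about twofold, so take close contenders to six or more. If detergent resistance is itself your main comparison, keep extraction for every strain but scale it down to 1 mg.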